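A hasty reader sees little slowing when a practised button sequence is replaced, and concludes that little was learned. But people start adapting to the new sequence within a few repetitions. Averaging the whole block probably blends a sharp early disruption with later, quicker responses.

Cell biologists meet this across space. In cells lining blood vessels, the regulator DLC1 blocks activation of the signalling protein Rho at the bottom membrane. Whole-cell assays miss this because Rho remains active elsewhere. Both measurements let the less affected parts drown out the affected one.

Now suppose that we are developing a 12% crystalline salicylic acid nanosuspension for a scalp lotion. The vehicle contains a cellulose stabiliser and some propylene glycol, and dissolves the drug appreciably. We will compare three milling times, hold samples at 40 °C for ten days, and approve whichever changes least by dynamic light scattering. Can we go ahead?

Ask yourselves what that one size reading speaks for. It describes the prevailing nanoparticles, our equivalent of the later trials or the rest of the cell. A few growing crystals could go unreported, probably by settling or missing the diluted sample, and we would approve a deteriorating lotion.

Azelaic acid suspensions do grow micron-sized needles behind acceptable readings, and the finest are most vulnerable, particularly in warmth. For salicylic acid that is a suspicion, which a microscope can settle before we rank anything. Examine redispersed, undiluted drops at 200× and 500×, both fresh and after sealed storage at room temperature and 40 °C. Photograph a fixed number of fields without letting the slides dry, and reject batches with needles beyond 2 µm, however steady their mean size.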